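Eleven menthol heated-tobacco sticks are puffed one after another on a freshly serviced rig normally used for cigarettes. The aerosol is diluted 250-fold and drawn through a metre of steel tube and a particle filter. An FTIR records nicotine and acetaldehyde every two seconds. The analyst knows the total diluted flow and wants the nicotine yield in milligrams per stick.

Measured nicotine equals emitted nicotine minus whatever the path retains. Each stick adds condensate, which probably stores nicotine and releases it slowly while letting acetaldehyde through. Nicotine can therefore read progressively lower and later, even if cigarettes never do. It follows that error is smallest at the start, and a late plateau can conceal continuing loss.

So average flow times background-corrected peak area, in mass units, over the first few sticks, stopping before nicotine falls or separates from acetaldehyde. Evidence is sparse, so verify that cleaning resets both yield and timing.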